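A close fit to a pollutant uptake curve can persuade you that you have the right rate constant. But plastic particles often take up an early burst, and a single exponential forced through zero accommodates it by exaggerating the rate, sometimes enough to reverse a comparison between materials. Freeing the intercept, and leaving out the origin, removes much of the error.

Any fit can behave this way. Pin one number in the wrong place, and the others bend around it.

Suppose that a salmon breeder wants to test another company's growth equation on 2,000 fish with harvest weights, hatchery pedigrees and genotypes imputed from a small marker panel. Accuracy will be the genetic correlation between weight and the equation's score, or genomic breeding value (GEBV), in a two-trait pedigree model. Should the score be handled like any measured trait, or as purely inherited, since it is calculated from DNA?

The second choice sets the score's unexplained, or residual, variance to zero, just as the uptake curve's intercept was set. Errors in imputation and parentage are the burst, with nowhere to go but the genetic terms.

In cattle, a GEBV's estimated heritability can fall to about 0.4, probably partly for these reasons. Theory says that, at 0.5, treating independent noise as genetic cuts apparent accuracy by about 30%, so a useful equation might be rejected. Ignoring a positive covariance between the residuals of score and weight should err the other way.

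Whether salmon suffer equally needs checking, and the first choice supplies the check. Fit the score alone, with animal and residual terms, to see its heritability. Then fit both traits, estimating both residual variances and, because each fish has both records, their covariance. Fix the score's residual near zero only if it converges there.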